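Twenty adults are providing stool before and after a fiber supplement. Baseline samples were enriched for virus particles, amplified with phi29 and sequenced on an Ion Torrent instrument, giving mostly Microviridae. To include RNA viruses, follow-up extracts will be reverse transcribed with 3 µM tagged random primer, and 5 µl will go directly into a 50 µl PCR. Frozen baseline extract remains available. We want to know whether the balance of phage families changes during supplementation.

No cleanup separates reverse transcription from PCR, so tagged random primer travels with the template. This form of sequence-independent single-primer amplification (SISPA) recovers single-stranded DNA without a separate second-strand reaction. Plausibly, reverse transcriptase copies the exposed strands and residual primer provides the other tag. Microviridae can therefore remain as dominant as with phi29. We cannot dismiss a decline as the inevitable result of switching protocols, or take persistence as proof of true abundance.

1. Document the carryover. Multiplying 3 µM by 5 µl and dividing by 50 µl gives at most 0.3 µM, sufficient for priming. Hold the protocol fixed, since a cleanup, or heat denaturation with tagged Klenow extension, could alter recovery.

2. Reprocess several baseline extracts by SISPA. Expect Microviridae shares near or somewhat above the original values. Support for this expectation is slim and reports from other laboratories conflict, so verify it here before choosing sequencing depth.

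3. Process the remaining baselines alongside the follow-ups, so that visit and preparation are not confounded. Include known single- and double-stranded spike-ins to measure relative recovery.

4. Align reads to a combined reference containing our contigs, a gut virus catalog and RNA viruses. Report composition by family and genome type, both with and without Microviridae and Caudoviricetes, since those groups can hide smaller shifts.

5. Calculate each participant's change using their two SISPA libraries. Assess the protocol effect separately using their two baseline libraries. Pairing matters because differences between people usually exceed those between enriched workflows.

6. Measure the principal Microviridae and double-stranded phages by quantitative PCR in unamplified extract from both visits. Base claims about their actual abundance on these measurements, because the two amplification methods could agree while distorting the community in the same direction.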